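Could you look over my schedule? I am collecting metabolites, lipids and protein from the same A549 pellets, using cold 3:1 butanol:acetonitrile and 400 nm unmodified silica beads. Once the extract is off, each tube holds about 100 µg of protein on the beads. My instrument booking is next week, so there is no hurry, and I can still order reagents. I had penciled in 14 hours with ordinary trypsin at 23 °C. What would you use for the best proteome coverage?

Order heat-stable rapid trypsin and digest for 40 minutes at 60 °C, even though you have all night. With protein aggregated on silica this way, expect around 25–30% more identifications than your penciled conditions would give.

1. Suspend each bead pellet in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
2. Add 10 µg of the enzyme and mix at 1,000 rpm throughout the heating. If money is tight, 4 µg for an hour sacrifices little. Do not assume your ordinary trypsin will survive this temperature.
3. Collect the liquid on a magnet, acidify with 50 µL of 2.5% trifluoroacetic acid, and desalt.

This advice has not been confirmed across cell lines, so use your spare days to prepare four equal aliquots each way. Look at how many proteins and peptides you find, how much of each sequence is covered, and how well replicates agree. Do not be swayed if the 14-hour tubes show fewer missed cleavages. That figure overlooks whatever never came off the beads, so the shallower digest can score best.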